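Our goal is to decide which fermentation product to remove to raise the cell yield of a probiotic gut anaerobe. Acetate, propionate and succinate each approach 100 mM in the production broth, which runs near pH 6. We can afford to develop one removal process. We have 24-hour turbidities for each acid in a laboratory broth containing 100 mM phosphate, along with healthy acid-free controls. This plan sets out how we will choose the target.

The choice requires acid effects that carry over to production, which the existing readings cannot establish. Phosphate can be harmless alone yet make a tolerated acid suppress most growth. We could end up paying to remove the wrong product.

1. We will first retest all three acids and an acid-free control at 0, 10, 50 and 100 mM added phosphate. Every combination will have three independent cultures and a sterile blank.

2. Complete media will be set to pH 6.0, checked once sterilized and equilibrated with gas, and checked again at harvest.

3. We will tabulate ionic strength, I = ½Σcz², where c is molarity and z is charge, including counterions and titrant. Dissociation follows base/acid = 10^(pH − pKa).

4. Sodium will not be equalized, because that leaves ionic strength unequal and may worsen inhibition. Separate NaCl controls will match each acid's ionic strength. Any acid that interacts with phosphate will also be tested with NaCl substituted for phosphate at equal ionic strength.

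5. Relative growth will be blank-corrected turbidity divided by that of the acid-free control with the same phosphate. We will model turbidity using acid, phosphate and their interaction. Ionic strength largely follows from these factors and will have its own model.

6. The reference condition will be the least phosphate that limits drift to 0.3 pH units. We will try less sugar, earlier readings or automatic titration before raising it.

7. We will select the most inhibitory acid in that condition if effects agree at neighboring levels. If they disagree, we will report each level with final pH, since drift is another explanation, and defer the choice until it is tested in production broth.

Support for the interaction is limited and its cause is unsettled. Even 50 mM may matter, and half a pH unit can change the pattern, so a new production pH will require another series.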